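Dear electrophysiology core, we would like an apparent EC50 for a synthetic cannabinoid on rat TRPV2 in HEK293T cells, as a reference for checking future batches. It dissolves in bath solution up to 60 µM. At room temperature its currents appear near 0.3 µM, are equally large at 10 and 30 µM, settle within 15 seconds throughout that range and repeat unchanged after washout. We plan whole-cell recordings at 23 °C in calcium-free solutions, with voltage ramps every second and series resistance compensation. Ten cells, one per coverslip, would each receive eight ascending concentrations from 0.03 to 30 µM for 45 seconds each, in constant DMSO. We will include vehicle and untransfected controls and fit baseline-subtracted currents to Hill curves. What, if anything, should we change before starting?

Your pilot observations fit the proposed range well. Eight concentrations evenly spaced on a log scale give steps of about 2.7-fold, with roughly three points at the foot, three on the rise and two on the plateau. Each application lasts three times the settling time, and the unchanged repeat responses argue against sensitisation or rundown distorting an ascending series.

A cannabinoid can produce a false plateau by coming out of solution, but yours levels off by 10 µM, well below the 60 µM you can dissolve. It will also enter the membrane, where it could cause leak or affect endogenous channels. Your untransfected cells should reveal that. DMSO can alter membranes too, but it stays constant, and the vehicle series covers drift over the six minutes.

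Leaving out calcium limits desensitisation, although it can also weaken seals and unmask background currents. Baseline subtraction handles a steady background, and the same controls would expose a growing one. The ramps can influence gating as well as measure it, but identical ramps read at one voltage make that part of the definition of your apparent EC50. Large currents could introduce voltage error, which you are already compensating for, and 23 °C is far below the heat threshold of rat TRPV2.

That leaves the reservoirs and tubing, which can absorb a greasy compound and release it later. Slow loading or release would tend to produce creeping responses at low concentrations and poor repeatability, and you see neither. Some steady loss remains possible, but it should affect batches alike on the same apparatus, so it does not justify redesigning a comparative assay.

I would start with the protocol unchanged. Fit each cell separately at the same voltage and report the mean log EC50 with its confidence interval, so that later batches can be judged against the real scatter. My one precaution is to record the perfusion materials and flow rate and keep them the same for those batches. I am fairly confident that this will give you a reproducible reference value.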